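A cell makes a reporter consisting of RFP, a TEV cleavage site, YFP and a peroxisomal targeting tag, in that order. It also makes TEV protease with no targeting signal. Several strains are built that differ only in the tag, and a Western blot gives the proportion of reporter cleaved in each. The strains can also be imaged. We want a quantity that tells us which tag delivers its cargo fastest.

Each new reporter is either imported first or cut first. For competing first-order steps, import wins with probability f = k_import/(k_import + k_cut).

The intact band equals f only if cutting then stops. But peroxisomes admit folded complexes, so protease probably enters bound to the reporter, although this route is inferred. If a share q of the reporter imported intact is later cut, the intact band becomes f(1 − q). As q approaches one, even tags differing tenfold in f look alike.

We therefore need a quantity independent of q. RFP severed before import has no tag and stays cytosolic, while RFP severed afterwards remains enclosed. Thus f is the peroxisomal share of RFP.

Let B be background-corrected mean RFP brightness in YFP-marked peroxisomes divided by that in the cytosol, and v the peroxisomal fraction of cell volume, about 0.0085 in budding yeast. Amount is brightness times volume, so

f = Bv/(Bv + 1 − v).

Measure B confocally at matched reporter and protease levels that leave both pools measurable. The estimate is approximate, but higher f identifies the faster tag.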